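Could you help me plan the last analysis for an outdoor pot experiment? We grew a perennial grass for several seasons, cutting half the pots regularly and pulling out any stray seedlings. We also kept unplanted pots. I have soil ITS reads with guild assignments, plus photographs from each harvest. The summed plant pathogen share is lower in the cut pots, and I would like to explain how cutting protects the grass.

Most people would test the summed share and then argue for induced defences or a smaller supply of tissue. But "plant pathogen" only means that a genus typically attacks some plant. Moss colonises outdoor pots and stays when seedlings are pulled, so a single moss parasite could produce your whole effect. Steps 3 and 4 matter most.

1. Score moss, liverwort and weed cover from your photographs, including the unplanted pots.

2. Break the guild into genera and sequence variants. Divide each taxon's difference in mean relative abundance between cut and uncut pots by the whole guild's difference. Test genera individually with negative binomial models and false discovery rate correction.

3. Verify the leading contributors' identities and look up their hosts in the literature. Separate grass pathogens such as Pyrenophora from generalists and from specialists on other hosts, such as Eocronartium on mosses. Absence from unplanted pots cannot establish grass as the host, because those pots can also differ in shade, moisture and accompanying organisms.

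4. Refit your abundance and diversity models without the dominant taxon, then without all specialists on other hosts. Report effect sizes with and without them. Diversity needs this too, because suppressing a dominant taxon raises evenness.

5. If the effect vanishes, describe it as that taxon's response. If its host is another plant, you have no clear evidence that cutting protects the grass. If known grass pathogens carry the effect, even one dominant species, keep them and go on to test your mechanisms.

6. Confirm the host by examining or sequencing moss and grass separately, and test whether the taxon tracks moss cover.

Evidence for the moss explanation is thin, and infection has been inferred from known hosts without direct confirmation. Treat it as a leading suspect and let your own taxon table decide.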